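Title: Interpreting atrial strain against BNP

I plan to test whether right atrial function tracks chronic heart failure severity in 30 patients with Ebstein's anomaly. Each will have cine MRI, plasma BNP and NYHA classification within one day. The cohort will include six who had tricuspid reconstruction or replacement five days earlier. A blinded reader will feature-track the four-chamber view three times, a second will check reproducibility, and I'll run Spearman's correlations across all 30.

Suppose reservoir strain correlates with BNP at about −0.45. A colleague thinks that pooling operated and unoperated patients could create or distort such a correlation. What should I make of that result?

The timing of those six operations matters, because day five reflects surgery as well as chronic disease. Atriotomy, pericardial opening, oedema and an annular ring or prosthesis all restrict atrial deformation, and abolishing regurgitation reduces atrial filling. Recovery takes weeks to months and may be incomplete. Meanwhile, BNP commonly rises severalfold after bypass and stays raised for a week or more. Its plasma half-life of roughly 20 minutes doesn't help, because secretion continues. Surgery therefore pushes strain down and BNP up together, exactly the direction of your correlation.

Could just six patients do enough? As rough illustrations, unoperated patients might have strains of 15–30% and BNP of 20–100 pg/mL, against 5–12% and a few hundred pg/mL after surgery. The six could easily occupy the extreme ranks on both measures. With complete separation and no relationship within either group, the expected Spearman coefficient is about −3p(1−p), where p is the operated fraction. At p = 0.2, that gives −0.48, essentially your whole result. Partial overlap would give less, but could still contribute much of it. Using ranks offers no protection here, and your second reader would faithfully reproduce the same separation.

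NYHA class won't provide independent confirmation either, since activity five days after surgery is limited by pain, anaemia and recovery. These patients may well have had worse chronic disease, but their current measurements cannot separate that from the operation.

Your colleague is right, and I wouldn't read the pooled −0.45 as evidence that strain tracks chronic severity. Plot the points by surgical status and make the 24 unoperated patients your primary analysis. I expect the correlation to weaken, although a value remaining near −0.45 would support your hypothesis, with a wide interval of roughly −0.7 to −0.05. Describe the six separately, or use preoperative measurements if you can obtain them.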